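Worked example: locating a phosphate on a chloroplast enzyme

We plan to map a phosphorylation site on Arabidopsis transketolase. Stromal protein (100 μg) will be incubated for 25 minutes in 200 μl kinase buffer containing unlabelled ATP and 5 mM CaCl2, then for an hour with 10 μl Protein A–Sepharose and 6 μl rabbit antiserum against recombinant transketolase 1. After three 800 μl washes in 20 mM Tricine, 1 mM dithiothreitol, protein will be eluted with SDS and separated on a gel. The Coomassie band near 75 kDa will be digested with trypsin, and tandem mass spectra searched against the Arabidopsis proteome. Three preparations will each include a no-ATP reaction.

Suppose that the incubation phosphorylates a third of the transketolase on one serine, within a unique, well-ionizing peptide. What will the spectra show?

The spectra will identify transketolase and show the serine-containing peptide in two forms, unmodified and heavier by 79.966 Da. The shift is about 40 m/z units for a doubly charged ion.

With collisional fragmentation, the phosphopeptide will usually lose phosphoric acid (98 Da). The b and y ions containing the serine will carry the extra 80 Da, or appear 18 Da lighter than normal after that loss, so fragments on either side locate the site. One-third occupancy in a Coomassie-visible band is ample for detection, although the two forms need not ionize equally. The phosphopeptide should appear in all three preparations and be weak or absent without ATP.

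Could proteins sticking to the beads or serum components mislead us? Some will come through these mild washes, but Rubisco's large subunit and antibody heavy chains run near 50 to 55 kDa, below the excised band. Anything that does comigrate is identified by its own sequence. Since the phosphopeptide is unique to transketolase, the assignment holds however the protein reached the gel.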